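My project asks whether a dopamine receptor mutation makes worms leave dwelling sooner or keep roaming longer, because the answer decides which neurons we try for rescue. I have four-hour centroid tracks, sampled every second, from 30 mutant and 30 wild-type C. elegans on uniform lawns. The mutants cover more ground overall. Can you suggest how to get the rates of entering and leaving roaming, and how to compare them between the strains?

Both rates depend on counting real transitions, so secure the segmentation first. A Gaussian hidden Markov model can turn one outlying frame into two transitions, even with log speeds. A strain that is twitchier or harder to track could then appear to change behavior more often. Heavy-tailed emissions, pooled covariance and a fixed switching cost protect against this.

**Prepare the measurements.** Mark r = 1 wherever consecutive velocities have a negative dot product. This replaces turning angle, which mainly reflects reversals and degrades at low speed. Acceleration is |v₂+v₁|/Δt on marked frames and |v₂−v₁|/Δt elsewhere. Retain it alongside speed, because the two covary during dwelling. Apply asinh(value/noise) to each, taking noise from an immobilized animal.

**Specify the states.** Use Student's t with ν = 5, giving the likelihood pʳ(1−p)¹⁻ʳ |S|^(−1/2)(1+q/ν)^(−(ν+2)/2) up to a constant. Here p is the reversal probability, S = C(ν−2)/ν for covariance C, and q = (x−μ)ᵀS⁻¹(x−μ).

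**Fit both strains together.** Estimate a single state and duplicate it with slightly offset speeds. Alternate forward-backward with posterior-weighted updates of p, μ and C. Until convergence, keep C common to both states and hold switching at Δt/τ, with τ = 86,400 s. Then make one unconstrained pass.

**Calculate the rates.** For each worm, divide expected exits from a state by expected time in it. Compare strains with worms as the replicates.

**Test the conclusion before choosing neurons.** Refit after scrambling frame order, which should leave few transitions. Repeat the comparison for τ down to 300 s. Absolute rates may move severalfold, so report τ and see whether the strain difference persists. Fit individuals too, since faster movement within a state can masquerade as more roaming.

The size of the Gaussian artifact is poorly documented across trackers, so inspect some transitions on video for each strain. These rates describe sustained behavior and exclude events of a frame or two.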